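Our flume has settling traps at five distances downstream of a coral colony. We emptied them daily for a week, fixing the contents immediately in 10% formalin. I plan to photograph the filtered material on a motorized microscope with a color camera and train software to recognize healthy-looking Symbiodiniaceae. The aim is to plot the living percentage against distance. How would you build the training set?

A classifier trained on healthy looks would label intact dead cells as living, probably pushing your curve upward. Give it a dye signal to learn from. Symbiodiniaceae reportedly retain their response to trypan blue after 10% formalin, so your existing trap samples can be stained.

Build the training set from healthy and heat-killed symbionts, fixed, stored and filtered like the trap contents. Expose them to trypan blue at a final 0.16% for five minutes, then photograph them in brightfield with constant lighting. The healthy group should be golden-brown and the killed group blue. This check matters because the supporting evidence is slight. Test the software on separate mixtures of known composition, too.

If it passes, treat the trap samples the same way, staggering the staining so that slides do not sit in dye awaiting the camera. Let shape locate the symbionts and color classify them. Plot brown/(brown + blue) for each trap as the fraction alive at fixation, bearing in mind that this does not demonstrate an ability to grow.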